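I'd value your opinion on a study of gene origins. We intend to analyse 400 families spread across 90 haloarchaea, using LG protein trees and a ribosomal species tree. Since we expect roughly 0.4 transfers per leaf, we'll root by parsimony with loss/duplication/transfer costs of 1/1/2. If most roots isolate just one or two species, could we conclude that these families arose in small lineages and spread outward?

You have made an event inexpensive because it is common, and are then asking the total expense to pick out the true history. But a discount is available to false histories too, and probably helps them fit. Nobody has established that mechanism, though the harm to rooting is known.

In your families, heavy transfer will itself move reconciliation roots out toward the leaves. The resulting trees would read as origin in a small lineage followed by spread, even for genes present in the common ancestor. That pattern therefore wouldn't support your conclusion.

Root placement improves when you go the other way, to 1/2/5, even with rampant transfer. That is advice about roots, and doesn't guarantee better inferred origins. Moreover, above about 0.05 transfers per leaf, or 0.1 for almost perfect trees, minimal ancestor deviation is the better choice. Root all 400 with it first, reconcile them to estimate transfers per leaf, and substitute 1/2/5 reconciliation roots only in families below the limit.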